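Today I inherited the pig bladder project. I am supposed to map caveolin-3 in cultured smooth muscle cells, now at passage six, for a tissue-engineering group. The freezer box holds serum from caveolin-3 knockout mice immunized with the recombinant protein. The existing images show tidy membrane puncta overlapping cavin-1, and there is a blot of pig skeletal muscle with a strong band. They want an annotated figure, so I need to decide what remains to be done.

That blot tells me about skeletal muscle, but I have no evidence that these passaged bladder cells make caveolin-3. They probably make plenty of caveolin-1, which would also overlap cavin-1. I cannot count on the mice having tolerated their remaining caveolins, since immunization can still yield antibodies that bind them.

Roughly, my target's fraction of the signal is T/(T + rP), with T for caveolin-3 abundance, P for its relative's abundance and r for relative reactivity. If T is tiny, even a small r ruins the map.

I will therefore blot passage-six cells beside pig skeletal muscle for all three caveolins, loading 25 µg and starting purified standards at 2–8 ng. Knockout mouse tissues can help me assign bands. Then I will stain control cells and verified caveolin-3 and caveolin-1 knockdowns identically, remembering that removing caveolin-1 can disturb caveolae themselves.

Cross-reaction would mean adsorbing against the purified relative and validating again. Undetectable caveolin-3 would mean finding other cells. Meanwhile, my annotation will say only that the serum labels cavin-1-positive puncta.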